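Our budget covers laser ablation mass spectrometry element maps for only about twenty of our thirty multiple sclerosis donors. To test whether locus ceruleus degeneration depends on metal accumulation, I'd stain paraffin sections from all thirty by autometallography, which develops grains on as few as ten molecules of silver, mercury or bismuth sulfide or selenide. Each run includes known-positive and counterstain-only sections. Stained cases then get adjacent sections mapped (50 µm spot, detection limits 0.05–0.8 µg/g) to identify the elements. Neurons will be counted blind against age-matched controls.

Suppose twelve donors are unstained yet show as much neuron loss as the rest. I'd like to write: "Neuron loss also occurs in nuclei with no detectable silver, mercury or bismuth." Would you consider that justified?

The neuron-loss half of the sentence is well supported by blind counts against age-matched controls. Known-positive sections guard against failed development, and counterstain-only sections help distinguish grains from neuromelanin. The weight therefore falls on what an unstained section means.

At first sight, a stain responding to ten molecules makes mapping the negatives pointless. A 50 µm spot through a section around 5 µm thick samples roughly ten nanograms of tissue, so even 0.05 µg/g corresponds to over a million mercury atoms. The stain appears more sensitive by orders of magnitude.

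However, the two limits count different things. Autometallography needs catalytic clusters of the sulfide or selenide. Metal in other forms, such as methylmercury or ions bound singly to proteins, may seed no grains however many atoms are present. Mass spectrometry detects the element regardless of its chemical form. An unstained nucleus could therefore contain metal that the study's own instrument would readily detect. The positive controls cannot exclude this, since they contain the stainable form, and it cannot be assumed that every donor has converted enough metal into that form.

The plan sends only stained cases for mapping, so it could never reveal this discrepancy. The twelve donors on whom the conclusion rests would be exactly those with no elemental measurement. Writing "no autometallographic staining" would be accurate, but would leave open whether degeneration occurs without metal accumulation, which is the question being asked.

The budget need not be an obstacle. Mapping eighteen stained cases spends nearly all of it identifying deposits already known to exist, whereas the same twenty maps could cover every negative and still characterize a sample of the positives. Even then, the result would describe metal remaining in processed tissue, since dead neurons may have lost theirs and paraffin processing may extract some.

I would not accept the sentence on staining alone. I recommend mapping all twelve unstained donors and eight stained ones, then making the claim only for donors negative by both methods, worded as no silver, mercury or bismuth detectable in paraffin sections at the stated limits.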